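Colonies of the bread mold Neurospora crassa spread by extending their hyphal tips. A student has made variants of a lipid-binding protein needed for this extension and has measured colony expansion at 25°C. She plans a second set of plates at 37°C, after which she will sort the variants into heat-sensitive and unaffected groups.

Suppose extension requires enough membrane-bound protein. The bound fraction is L/(L + K), where L is available lipid and K is the dissociation constant. Warming may increase both. If K rises first and L catches up, binding falls and then recovers, so healthy endpoints cannot establish a healthy middle.

She should therefore include 35°C for every variant in the first round, retain those failing either warm condition, and report each temperature separately. Rising PI(4,5)P2 may explain why certain yeast mutants fail at 35°C but grow at 37°C. For molds this is conjecture, so she should repeat any reversal at verified temperatures.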